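Cells can display proteins that they never made, so a marker may record an encounter as well as an identity. When human natural killer cells touch activated T cells, they take on the T cell marker CD3. Sorting by that marker misclassifies them, and they must be recognised by features of their own.

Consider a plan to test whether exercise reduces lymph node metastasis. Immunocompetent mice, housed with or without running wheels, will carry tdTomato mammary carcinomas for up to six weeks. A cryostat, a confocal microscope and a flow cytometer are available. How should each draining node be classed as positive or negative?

Any method based on colour alone assumes that the marker has not changed hands. Prolonged exposure to a source undermines that assumption. The tumour here stands for the T cell, tdTomato for CD3, and follicular dendritic cells (FDCs) for the recipients. Uninvolved nodes would be called positive, obscuring any benefit of exercise. Contact is unnecessary in this case, and the recipients must be excluded instead of recovered.

FDCs accumulate tdTomato whether or not the tumour has spread, and a "tdTomato-positive, CD45-negative" rule admits them. Collect at matched primary sizes and cryosection at least three separated levels. Identify FDC networks with CD21/35 and their follicles with IgD, then reject network signal and macrophage puncta. Count intact, nucleated, reporter-filled cells blinded, using confocal stacks near follicles, and classify each mouse against a cutoff fixed beforehand.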